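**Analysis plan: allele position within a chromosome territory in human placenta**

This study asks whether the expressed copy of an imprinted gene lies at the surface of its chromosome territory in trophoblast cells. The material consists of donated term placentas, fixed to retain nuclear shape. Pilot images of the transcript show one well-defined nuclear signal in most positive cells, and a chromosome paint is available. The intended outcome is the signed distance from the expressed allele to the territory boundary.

**Prerequisite.** We will analyse this outcome only after RNA–DNA FISH establishes that the transcript marks its locus in trophoblast. A solitary focus of released RNA could otherwise be mistaken for a gene looping out of its territory. Signal quality and agreement between donors cannot distinguish these possibilities. Evidence for displacement is confined to one transcript in another tissue, so we assume no particular rate here.

**Labelling.** Undenatured cells will receive a biotinylated probe against the RNA, followed by tyramide development. After brief repermeabilization and denaturation, the locus probe and paint will be hybridized in separate colours. Controls will comprise RNase treatment and a transcript known to remain at its gene.

**Measurement.** Nuclei will be eligible when confocal stacks show both alleles. We will calculate d = √(Δx² + Δy² + Δz²), in micrometres, between each RNA centroid and the nearest locus centroid. The proximity threshold will be 1 µm, approximately three optical steps, subject to the control transcript falling within it.

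**Reporting.** We will present the distribution of d and the proportion of signals meeting the threshold. Nuclei with several signals will form a separate category. Signals at both loci will be read as possible biallelic expression, and additional remote signals or beaded trails as possible released RNA.

**Decision rule.** If RNA consistently adjoins a locus, it will identify the active allele, whose DNA centroid will supply the boundary distance. If distant signals are common, the transcript will be withdrawn as a marker, because the nearest locus cannot be presumed to have produced them. We will then seek a validated transcript from a tightly linked gene with independently established placental imprinting.

**Contingency.** Should locus detection fail, we will report RNA focus positions and declare allele position undetermined. No offset will be applied, since any directional bias in displacement is unknown.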